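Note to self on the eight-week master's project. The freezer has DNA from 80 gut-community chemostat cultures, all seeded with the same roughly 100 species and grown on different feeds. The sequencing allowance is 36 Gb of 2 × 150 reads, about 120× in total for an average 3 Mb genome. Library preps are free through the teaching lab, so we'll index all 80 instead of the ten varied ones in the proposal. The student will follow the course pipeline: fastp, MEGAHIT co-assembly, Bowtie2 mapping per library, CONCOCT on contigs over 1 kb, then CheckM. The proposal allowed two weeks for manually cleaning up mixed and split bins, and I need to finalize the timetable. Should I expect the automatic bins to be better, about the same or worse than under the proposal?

Either way we have 36 Gb, so MEGAHIT sees about 120× for an average genome. More feeds might rescue a few species that are rare in the original ten, but those were chosen to be varied, and the shared inoculum means little extra strain diversity. We should get much the same contigs.

The designs part at mapping, where an average genome gets 1.5× per library instead of 12×. A 1 kb contig then collects about five read pairs per library instead of forty, and one from a species at a fifth of average abundance collects about one, often none. Extra samples normally help binning because they bring extra reads and new abundance contrasts. We gain some contrasts, but ten varied feeds plus sequence composition should already distinguish most of 100 species, and we gain no reads.

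If the binner modelled those counts as counts, spreading them thinly would cost us little. CONCOCT instead adds a pseudocount, normalizes and takes logarithms, so chance differences between zero, one and three pairs become large apparent abundance changes. It then keeps enough principal components to explain most of the variance, which will now include a good deal of sampling noise.

Finally, it fits Gaussian clusters in that larger space, without allowing for short contigs being noisier than long ones. A genome's long contigs can form a tight core while its short ones scatter, either earning their own cluster or mingling with those of other species. Those are the split and mixed bins we would have to clean up. A very contiguous assembly would soften this, and abundant species should be fine, but our 1 kb cutoff admits the most vulnerable fragments. CheckM will only report the damage.

So we should expect somewhat worse automatic bins from all 80, though some labs see this penalty from shallow libraries and others don't. I am moderately confident of the direction and less sure of the size. Let's sequence the ten varied cultures as proposed and keep the two weeks for cleanup.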